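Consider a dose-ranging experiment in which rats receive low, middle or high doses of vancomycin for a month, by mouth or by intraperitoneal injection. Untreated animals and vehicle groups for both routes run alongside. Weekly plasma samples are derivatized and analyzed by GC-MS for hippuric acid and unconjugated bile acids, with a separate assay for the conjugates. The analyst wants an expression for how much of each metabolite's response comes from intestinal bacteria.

Test whether the injected animals carry a microbial response before subtracting anything. To see why, approximate each log-scale change from vehicle as a microbial term M plus a systemic term S:

Oral = M_oral + S_oral

Injected = M_inj + S_inj

Their difference isolates M_oral if M_inj is zero and the systemic terms match. Poor absorption makes matching doubtful, and renal clearance does not prevent some drug reaching the intestine, possibly in bile.

Bacteria make secondary bile acids, so these probe M_inj. Expect repeated intraperitoneal vancomycin to lower them. Hippuric acid falls by either route but requires host glycine conjugation, so it could reflect either term. Taurine-conjugated primary bile acids accumulate when bacterial deconjugation declines. Their rise is more selective for gut exposure, but its absence cannot establish that M_inj is zero.

Accordingly, model log10(value / concurrent untreated median) with fixed treatment and day effects and a random animal effect. Cluster the vehicle-contrast t-values. Reject subtraction wherever injection groups with oral dosing and several secondary bile acids stay low. Dose dependence is uncertain, so check fecal drug, microbiota and kidney injury at each level.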